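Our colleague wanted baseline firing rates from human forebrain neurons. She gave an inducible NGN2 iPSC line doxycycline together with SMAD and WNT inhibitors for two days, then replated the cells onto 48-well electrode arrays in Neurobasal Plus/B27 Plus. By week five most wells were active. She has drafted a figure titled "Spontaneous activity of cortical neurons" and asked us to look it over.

The title is unsupported. Replating straight into Plus pushes young NGN2 neurons toward a posterior identity, and they fire regardless. Inhibitors given alongside doxycycline also add little forebrain character. She should repeat the culture, patterning with LDN193189, PD0325901 and IWP2 for six days before induction. Most importantly, the first week after replating should be spent in standard Neurobasal with B27 without vitamin A, with Plus introduced only afterward, because even patterned cells remain susceptible. Before labeling either batch, she should check for abundant FOXG1 and TBR1 and low HOXA1.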